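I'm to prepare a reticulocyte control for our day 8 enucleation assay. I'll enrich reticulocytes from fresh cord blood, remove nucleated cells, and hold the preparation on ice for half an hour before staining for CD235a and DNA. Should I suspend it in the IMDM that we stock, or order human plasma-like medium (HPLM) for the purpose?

Reticulocytes, IMDM and an enucleation readout together make me pause, since a routine background fluid can limit what cells achieve and so distort a measurement. When erythroblasts differentiate in IMDM, day 8 enucleation tends to be around 20–30%, against over 50% in HPLM, for reasons still unknown.

For that to matter, though, cells have to be differentiating in the medium, with nuclei still to lose. Mine will have lost theirs in the body before the blood is collected. The liquid only has to keep them suspended briefly in the cold, and it cannot change the fact that they are enucleated.

I'll use the IMDM on the shelf. After the hold, I'll wash the cells, stain them with the same CD235a antibody and DRAQ5 concentration as the test samples, and use them to place the CD235a-positive, DRAQ5-negative gate.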